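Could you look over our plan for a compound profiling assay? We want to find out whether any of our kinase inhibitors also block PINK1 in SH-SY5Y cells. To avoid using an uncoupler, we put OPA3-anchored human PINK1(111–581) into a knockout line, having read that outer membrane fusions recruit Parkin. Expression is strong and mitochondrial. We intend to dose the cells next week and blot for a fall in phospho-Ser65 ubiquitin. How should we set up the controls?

Establish that there is a signal to inhibit before you dose anything. Your fusion may give no detectable ubiquitin or Parkin phosphorylation, even with an uncoupler. Activation appears to depend on passage into the TOM complex, which your anchor bypasses. Parkin recruitment can be amplified by feedback, so it is a poor guide to your blot.

Make an HSP60 presequence version of the same fragment. Do not shorten it, because the helix starting at Ile111 needs to pack against the C-terminal extension. Run both fusions beside wild type and inactive D384A at controlled expression, with vehicle or 10 µM CCCP for three hours. Use OPA1 cleavage to confirm depolarization and resting PINK1 cleavage to confirm import.

Quantify mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin individually, relative to a mitochondrial loading control and then to depolarized wild type. I expect you will need to profile compounds in depolarized wild-type cells.

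The evidence on anchors is narrow and other groups' findings are mixed, so let this pilot decide. If your fusion does signal, titrate its expression while comparing phosphorylation and recruitment.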